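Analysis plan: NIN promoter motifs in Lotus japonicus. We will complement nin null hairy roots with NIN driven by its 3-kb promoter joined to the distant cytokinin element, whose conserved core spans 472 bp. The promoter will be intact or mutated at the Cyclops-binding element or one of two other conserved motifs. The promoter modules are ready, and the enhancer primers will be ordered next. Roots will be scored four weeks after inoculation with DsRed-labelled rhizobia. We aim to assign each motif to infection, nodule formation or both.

We will amplify about 5 kb of enhancer, comprising the core plus roughly 2.4 kb upstream and 2.2 kb downstream. A fragment near 1 kb can rescue, but it leaves nodule formation dependent on the Cyclops-binding element, which would lead us to misassign that motif.

Before comparing mutations, we will check the intact construct against wild type. For each process, rescue equals the number of transgenic root systems showing it divided by the number scored. Root hair infection threads and nodules will be analysed separately, because plentiful threads can conceal weak nodulation.

For every variant, we will count total and fluorescent nodules, subtract to obtain uninfected nodules, and confirm by sectioning. Loss of threads with nodules retained will indicate a motif needed for infection but dispensable for organogenesis. Any mutation that removes both will be retested with longer flanks, since 5 kb is a working size with limited evidence behind it.

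Conclusions will apply to the transgene. A claim of absolute necessity will require editing the endogenous site.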